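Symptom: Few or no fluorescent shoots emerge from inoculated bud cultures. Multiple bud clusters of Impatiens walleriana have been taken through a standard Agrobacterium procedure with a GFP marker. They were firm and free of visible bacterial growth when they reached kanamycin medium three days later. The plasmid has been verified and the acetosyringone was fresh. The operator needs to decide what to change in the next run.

This tissue takes six or seven days of contact with Agrobacterium to transform well. The conventional two or three yield little or nothing, and even five fall short. The cause is unknown, but healthy explants with poor expression call for more time before harsher treatments such as wounding or infiltration.

Extend co-culture to six days, unlit, at 24°C, and reduce the moisture at the same time. Rest ten drained clusters on filter paper alone in a 100 mm dish, adding only about 40 µL of inoculation medium. Overgrowth is the usual reason for stopping early, and paper this dry can contain it for as long as ten days. Make sure the buds do not wither. Expect fluorescence in somewhat under a third of explants.

Because confirmation is sparse, calibrate each new cultivar or strain at three, five, six, seven and nine days, with four plates of ten apiece, and repeat. Assess GFP, browning and overgrowth equally long after inoculation. Take the earliest duration with nearly the best expression and sound regeneration. Do not assume other plants tolerate this schedule.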